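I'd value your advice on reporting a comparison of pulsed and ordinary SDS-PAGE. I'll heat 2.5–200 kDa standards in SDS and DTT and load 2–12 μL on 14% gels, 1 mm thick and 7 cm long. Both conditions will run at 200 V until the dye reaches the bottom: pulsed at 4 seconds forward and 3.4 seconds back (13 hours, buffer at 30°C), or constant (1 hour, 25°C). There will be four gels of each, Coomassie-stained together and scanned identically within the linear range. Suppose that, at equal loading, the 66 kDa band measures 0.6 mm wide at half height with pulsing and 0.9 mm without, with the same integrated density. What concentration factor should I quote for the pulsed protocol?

Quote about 1.5-fold for the 66 kDa band. Equal integrated density means the same amount of protein, so with similar lane widths and band shapes, concentration scales inversely with thickness: 0.9/0.6 = 1.5.

Could diffusion over 13 hours cancel that? Whatever spreading occurred is already included in the 0.6 mm you measured, so there is nothing to subtract. The travel should be comparable too, since a net 0.6 seconds forward per 7.4-second cycle adds up to roughly an hour of forward running.

I'd write that the pulsed protocol concentrated this band about 1.5-fold relative to constant voltage, giving the spread across the four gels per condition, the run times and the temperatures.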